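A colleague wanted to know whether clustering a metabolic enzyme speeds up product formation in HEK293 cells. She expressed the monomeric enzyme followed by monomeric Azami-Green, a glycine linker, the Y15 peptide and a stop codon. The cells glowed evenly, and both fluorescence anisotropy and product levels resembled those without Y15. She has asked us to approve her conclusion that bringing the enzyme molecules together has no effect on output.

That conclusion must wait, because unchanged anisotropy suggests the enzyme never clustered. Y15 can assemble poorly at the extreme C-terminus. She should move it to the N-terminus or add an HA epitope after it. Evidence for this rule is narrow, so she should compare both designs with her original at matched expression. Once anisotropy falls below the untagged value and pelleting confirms assembly, she can remeasure product. The cells may still glow evenly, since visible puncta appear to need a cargo that oligomerizes, and hers is monomeric.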